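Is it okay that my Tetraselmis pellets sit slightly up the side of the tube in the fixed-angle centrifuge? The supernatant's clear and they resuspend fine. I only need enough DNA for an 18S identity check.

Yes, that's normal. A fixed-angle rotor drives cells against the outer wall, so the pellet forms slightly up the side. A clear supernatant means you've collected them, and even a small visible green pellet should give plenty of DNA for an 18S PCR.

Load the tubes with their hinges facing outwards so the pellet always lands in the same place, pipette off the medium from the opposite side to limit salt carryover, and carry on with your extraction.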